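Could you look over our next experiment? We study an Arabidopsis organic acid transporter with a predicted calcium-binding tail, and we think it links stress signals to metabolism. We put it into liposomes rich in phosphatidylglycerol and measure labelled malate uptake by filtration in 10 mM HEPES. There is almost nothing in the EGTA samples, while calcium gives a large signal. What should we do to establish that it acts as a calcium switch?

Writing this up now could credit the protein with a switch that belongs to the vesicles. Phosphatidylglycerol is anionic, and removing divalent cations at such low ionic strength can shut down uptake, probably by destabilising the bilayer. Returning calcium would then look exactly like activation.

1. Make fresh proteoliposomes with 5 mM EGTA and roughly 3 mM ultrapure MgCl₂. Include magnesium during gel filtration and filter washing.
2. Compare EGTA buffer with the same buffer plus about 6 mM CaCl₂, holding free magnesium near 1.5 mM in each. Calcium-saturated EGTA binds hardly any magnesium, so calculate the two totals separately and match the pH. Include malate in the calculation, since it binds both metals weakly.
3. Assay a tail-less transporter and a folded mutant whose predicted calcium ligands are changed to alanine. If the tail-less version needs calcium, increase magnesium until its calcium-free uptake levels off.
4. Express initial rates per mole of incorporated transporter.

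You have a switch if only the intact protein responds. This behaviour has been characterised in a mammalian carrier, so rely on the tail-less control to judge your system.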